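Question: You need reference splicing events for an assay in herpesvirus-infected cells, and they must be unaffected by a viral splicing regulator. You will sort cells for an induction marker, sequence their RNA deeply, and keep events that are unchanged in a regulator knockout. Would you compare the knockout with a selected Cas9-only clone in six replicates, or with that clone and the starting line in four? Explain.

Model answer: Unequal proportions of induced cells might seem the main danger, but sorting deals with that.

More important, the first design seeks an absence of difference from a single, manipulated baseline. If the manipulation partly imitates the treatment, real effects vanish. Thus a solvent that itself eases infection in mice can make the antibacterial drug dissolved in it look ineffective.

Here, selection may have done part of the knockout's work. Events that respond only to normal amounts of regulator could then be adopted as references, and extra replicates would simply repeat the error.

I would take the second design. Cas9-only clones can express far less regulator than parental cells while keeping a band and its essential function, although how commonly is unknown. I would quantify the clone's protein against a dilution series of parental lysate, with loading and induction markers, and replace it if low. I would accept only events whose spliced fractions agree across all three cultures, provided that several known targets respond.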